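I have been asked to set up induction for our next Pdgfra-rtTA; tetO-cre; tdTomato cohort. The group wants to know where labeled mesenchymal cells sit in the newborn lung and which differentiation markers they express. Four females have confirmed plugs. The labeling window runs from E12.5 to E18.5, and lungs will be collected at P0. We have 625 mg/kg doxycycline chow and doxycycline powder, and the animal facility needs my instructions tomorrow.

The standard route is to feed the mother doxycycline chow, and its weakness appears when labeling must start after delivery. Newborns eat no solid food and probably receive too little drug in milk. In that situation I would inject each pup with 100 mg/kg intraperitoneally at P0 and keep the dam on the medicated diet.

My window, though, closes at E18.5. The animals will be in the uterus throughout, receiving drug across the placenta, and maternal chow is effective for prenatal induction. Milk plays no part, so I have no reason to inject anyone.

I will ask the facility to provide the 625 mg/kg chow at E12.5 and restore ordinary food at E18.5. One female will remain undosed so that her pups of the same genotype show me the background. As usual, I will score efficiency as the fraction of PDGFRα-positive cells that are red, and fate as the fraction of red cells carrying each marker. I will include an endothelial stain, since embryonic induction can capture a few of those cells. The powder can stay on the shelf.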